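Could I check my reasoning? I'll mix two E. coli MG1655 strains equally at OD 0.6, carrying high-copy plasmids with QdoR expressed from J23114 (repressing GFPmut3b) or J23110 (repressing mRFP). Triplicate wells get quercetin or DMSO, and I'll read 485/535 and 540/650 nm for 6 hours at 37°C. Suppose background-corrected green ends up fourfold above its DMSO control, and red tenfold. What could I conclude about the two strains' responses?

The first thing I notice is that QdoR level and reporter change together, so could GFP versus mRFP account for the gap? Brightness and detector gain cancel when you divide each colour by its own DMSO control. Maturation doesn't cancel completely, since mRFP is slower, but that lag is probably tens of minutes in a six-hour experiment. It would also tend to hold back newly induced red signal, making red look less responsive. That is a poor explanation for red coming out ahead.

These are also whole-well readings, so cell numbers contribute. However, a fixed imbalance between the strains cancels too. Quercetin would have to shift their relative abundance about 2.5-fold compared with DMSO to produce the whole difference. Starting at OD 0.6, you have roughly two or three doublings left, and these nearly identical strains share the same medium and dose, so that seems unlikely.

So, provided the triplicates agree and the DMSO signals are measurably above background, I'd conclude that both strains respond to quercetin in co-culture, and that the J23110 strain shows about 2.5 times the fold induction of the J23114 strain at this dose and time.

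That direction makes sense. J23110 is the stronger promoter, so it should supply more QdoR and hold the uninduced reporter lower, leaving more room for induction. The J23114 strain should be leakier, which compresses its fold change. I'd offer that as the likely mechanism, since you haven't measured QdoR itself.

Your result describes relative induction, so tenfold red needn't mean more reporter molecules than fourfold green, or a response at a lower quercetin concentration. I'd report it as a larger fold response in the strain with stronger QdoR expression, and show the two time courses alongside their DMSO controls.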